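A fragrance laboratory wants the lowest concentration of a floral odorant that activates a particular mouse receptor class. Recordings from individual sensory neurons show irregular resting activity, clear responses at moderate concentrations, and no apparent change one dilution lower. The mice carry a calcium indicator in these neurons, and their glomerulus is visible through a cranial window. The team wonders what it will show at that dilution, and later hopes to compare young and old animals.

Begin with one neuron firing randomly at rate r. Over T seconds, its Poisson count has variance rT, giving a rate standard deviation σ = √(r/T). Odor adds Δr.

A glomerulus gathers N such axons. Their increments sum to NΔr, while independent fluctuations grow only to σ√N. Dividing gives d′ = Δr√N/σ.

Suppose r is 4 Hz, T is one second and Δr is 0.5 Hz. One cell gives 0.25, nine averaged cells give 0.75, and four hundred axons give 5. An electrode null is therefore compatible with visible fluorescence.

Insert your own Δr, estimated from the dose-response curve within the electrode confidence interval. Treat the answer as a ceiling, since shared breathing fluctuations and imaging noise lower it. Experimental support is slim, so bracket threshold yourself. Average whole-glomerulus ΔF/F over repeats within each mouse, and require it to beat solvent and rise with dose.

This derivation assumes that calcium tracks spikes. Aging could change that relationship through presynaptic inhibition, synapse number or calcium handling, so compare spike dose-response curves before attributing an imaging difference to receptors.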